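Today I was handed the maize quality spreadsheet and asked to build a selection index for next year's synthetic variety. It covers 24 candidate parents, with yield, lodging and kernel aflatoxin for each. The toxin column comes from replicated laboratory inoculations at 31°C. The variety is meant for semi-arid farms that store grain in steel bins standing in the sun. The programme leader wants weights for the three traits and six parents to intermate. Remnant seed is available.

Before choosing weights, I need to know whether the toxin column describes grain in those bins. It tells me how kernels defend themselves at 31°C. By 35°C that defence can collapse with the fungus barely slowed, leaving an apparently excellent parent no cleaner than a susceptible one. No weighting can recover information we never collected.

I will get bin and harvest temperature records, then request concurrent assays of every serious contender at 31°C and 35°C, shifting the latter if the records warrant it. Each flask gets 10 g of whole, viable kernels at 25% moisture, a gas-permeable stopper and five days with the same local isolate. I want two runs of at least three replicates, with spores counted too, as I cannot infer them from toxin.

My resistant and susceptible checks must come apart at 31°C. If they come together at 35°C, I will keep the data as a possible real breakdown. I also need killed kernels in both incubators. Toxin climbing with heat in live grain alone would point to the host, whereas little toxin in dead grain would suggest an inhibited fungus. Since autoclaving may alter the kernel surface, I cannot attribute that contrast solely to the embryo.

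I will model the logged measurements with parent, temperature and parent-by-temperature terms, and make comparisons at each temperature. The value entering my index will be:

Toxin score = log of the larger of the parent's two mean toxin levels.

Lower is better. If everyone fails in the heat, I will ask for new material. The leaders also get a separate test with a shallow nick over the embryo, because shelling damages some grain.

The evidence for heat failure is narrow, so I cannot guess which parents, if any, will drop out. The weights and the six names stay provisional until the retest, and preharvest performance awaits field plots.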